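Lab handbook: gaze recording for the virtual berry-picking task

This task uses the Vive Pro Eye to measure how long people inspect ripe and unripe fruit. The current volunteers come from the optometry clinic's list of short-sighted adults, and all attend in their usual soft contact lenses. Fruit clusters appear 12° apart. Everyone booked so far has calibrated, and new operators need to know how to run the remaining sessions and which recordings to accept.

Use the ordinary fitting for this group. Vision correction calls for extra care when spectacle frames go inside the headset, where they can press the rubber light-blocking flaps over the infrared illuminators. These volunteers wear contacts, so there are no frames to move the flaps. They should track about as well as people who need no correction.

1. Seat the headset normally and confirm that the picture is clear, so that the volunteer can see the targets properly.
2. Calibrate with the contacts in, because the task will be done that way.
3. Show head-fixed targets at the positions and depths of the fruit, since passing calibration does not establish anyone's accuracy.
4. Drop the first half second at each target to let gaze settle. Over the next second, take the mean angle between gaze and target direction as accuracy, and its standard deviation as precision.
5. Review each eye and count identical consecutive samples, which can reveal lost tracking.
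6. Accept the recording if errors are small enough to separate neighboring clusters. Otherwise, refit and recalibrate.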